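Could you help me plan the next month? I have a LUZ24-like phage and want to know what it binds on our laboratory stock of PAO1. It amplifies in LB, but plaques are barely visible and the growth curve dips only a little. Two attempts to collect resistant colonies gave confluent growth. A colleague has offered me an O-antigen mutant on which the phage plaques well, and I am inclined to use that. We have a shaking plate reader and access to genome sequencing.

Resistant mutants become visible only when the sensitive majority dies, and that depends on how much receptor the cells display. Some LUZ24-like phages bind the polysaccharide Psl, and exponential PAO1 carries roughly a tenth as much of it in LB as in acetate minimal medium. Try changing the medium before the strain, because an O-antigen mutant may yield resistance unrelated to the receptor.

1. Find conditions that clear the parent, which matters more than anything below. Compare LB with MOPS minimal medium containing 20 mM acetate, calcium and iron. Start at 10⁵ CFU/mL, with and without phage at an MOI of 1, and record optical density for 24 hours at 37°C.

2. Divide each infected curve's area by its control's. Choose a medium with a low ratio and visible clearing. If neither qualifies, try sputum medium or oxygen limitation with nitrate.

3. Use that medium for every preculture, selection, streak and retest. Match the growth phase too, since overnight LB cells can be rich in Psl while growing ones are not.

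4. Grow cells to OD600 0.5 and dilute them. Give each of 90 wells 10⁴–10⁵ cells and 10⁸ PFU in 200 µL. Seal and shake at 37°C, allowing 36–48 hours in minimal medium.

5. Count the clear wells, K, and calculate mutant frequency as −ln(K/90)/N, where N is cells per well. Adjust N until K is 20–80. If everything grows, retest survivors. Resistant ones point to excess cells, and sensitive ones to unsuitable conditions.

6. Streak survivors from independent cultures three times, confirm resistance, and sequence them with the parent.

7. Measure free phage after ten minutes at an MOI of 0.01. Expect the parent to bind most of it and receptor mutants almost none. Complementation should restore adsorption and plaquing.

The link between Psl abundance and killing is correlational, and results elsewhere are mixed. Confirm clearing with your own phage before committing the month.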